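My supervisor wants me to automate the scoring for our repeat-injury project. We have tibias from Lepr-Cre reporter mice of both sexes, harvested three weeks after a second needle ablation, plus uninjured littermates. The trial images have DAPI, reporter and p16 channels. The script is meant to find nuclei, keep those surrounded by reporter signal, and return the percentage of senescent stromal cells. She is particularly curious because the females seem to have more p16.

I can't get a stromal percentage from these three channels. My script would accept any nucleus in a sliver of labeled cytoplasm, which also describes an adipocyte born from Lepr-lineage stroma. Repeated ablation makes plenty of those, and they may well hold most of the p16. The apparent sex difference could simply reflect fattier marrow in females.

Before coding, then, I'll request z-stacks with perilipin and LepR antibody added, on neighboring sections if necessary. A reporter cell whose nucleus belongs to a perilipin-lined rim will be tagged as fat. One with LepR and no perilipin will be tagged as stroma, and the remainder as other. I'll verify nuclear ownership by eye on a subset.

The output should list, by animal and tag, the cell density N, the positive density P, the rate P/N and the share P/ΣP. I'll compare N and P/N with littermates within each sex. Unless stromal P/N rises, I won't report more stromal senescence. The adipocyte pattern has little replication behind it, so I'll keep the thresholds identical across tags.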